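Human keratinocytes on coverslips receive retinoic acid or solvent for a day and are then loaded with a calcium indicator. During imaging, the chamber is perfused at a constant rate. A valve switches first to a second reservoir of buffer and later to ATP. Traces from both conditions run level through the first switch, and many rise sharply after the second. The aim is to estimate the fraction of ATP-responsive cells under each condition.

Set each coverslip's threshold at the mean plus three standard deviations of its buffer-switch values, and count the ATP values above it. Each value is a cell's smoothed peak minus its baseline just before the switch.

To see why this suffices, write a control measurement as B = N + M, where N is recording noise and M is any real response to solution delivery. A threshold should mark the upper edge of N. If a treatment made some cells sensitive to delivery, M would enlarge both the mean and the spread of B, and the resulting threshold would hide ATP responders. A fixed upper limit would then be needed.

Here the traces stay level through the buffer switch in treated and untreated cells alike. Thus M is negligible, B equals N, and mean(B) + 3 SD(B) estimates the intended edge. Noise alone will seldom cross it, provided that the buffer and ATP windows are equally long.

Use that threshold unmodified, and divide the number of ATP-positive cells by the number imaged on each coverslip.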